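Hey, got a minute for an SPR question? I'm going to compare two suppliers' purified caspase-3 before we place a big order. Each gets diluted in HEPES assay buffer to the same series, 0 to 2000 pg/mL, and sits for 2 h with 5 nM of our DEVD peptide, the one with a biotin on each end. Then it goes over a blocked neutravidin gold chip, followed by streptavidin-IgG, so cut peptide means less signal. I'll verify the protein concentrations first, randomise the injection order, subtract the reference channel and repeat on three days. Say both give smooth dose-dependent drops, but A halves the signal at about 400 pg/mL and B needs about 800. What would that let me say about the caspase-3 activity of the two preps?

Intact peptide binds the neutravidin through one biotin and catches streptavidin-IgG with the other. Once it's cut after DEVD, each fragment has only one biotin and can't make that bridge. With substrate and incubation time fixed, the amount cut depends on how much active enzyme is present. Two samples giving the same signal have therefore done the same amount of cutting, even if the chip's response isn't linear, which makes the halfway points a sound basis for comparison.

The chip can't tell which enzyme made the cut, so it's reasonable to wonder about other proteases. But something like thrombin, beta-secretase or PSA would have to be in the tube, and you're using purified caspase-3 in buffer, with no serum or lysate to supply them. They also prefer quite different sequences from DEVD. Your enzyme is only at tens of picomolar at most, so a trace contaminant would be far below that and would need to cut this peptide much faster than caspase-3 does to compete. That won't account for a twofold difference.

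You could say that A has about twice the caspase-3 activity of B per unit mass of protein under your assay conditions, since 400 pg/mL of A does the work of 800 pg/mL of B. Verified concentrations, randomised injections and reference subtraction make that a fair comparison. Fit the halfway point for each prep on each day, and report the B/A ratio with its spread over the three days.

For the order, budget about twice as much B for the same activity. A is the better buy unless it costs more than roughly twice as much per microgram.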